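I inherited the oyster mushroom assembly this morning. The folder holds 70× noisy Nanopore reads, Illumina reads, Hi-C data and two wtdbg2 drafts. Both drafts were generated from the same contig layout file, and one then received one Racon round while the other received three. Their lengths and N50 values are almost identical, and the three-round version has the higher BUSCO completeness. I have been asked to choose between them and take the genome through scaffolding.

Is there any reason not to take the higher score? I would hesitate if these were separate assemblies, one seeded with ordinary k-mers and the other with homopolymer-compressed k-mers. Such runs probably detect different read overlaps, and they can end up with different genes and different breaks. In that case I would compare BUSCO identifiers and consider a merge before letting either go.

These two share a layout file, however. The overlaps were found once, and the same reads were placed in the same contigs. Neither draft has an alternative path across a gap in the other. What differs is base accuracy, which affects whether BUSCO can recognise a complete gene. Even if an odd gene scores better after one round, that would be a consensus difference at a locus present in both. Merging has nothing structural to contribute, so I will take the three-round draft.

My steps are the usual ones.

1. I will record the BUSCO version, lineage and mode from the logs, confirming that the scores are comparable.
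2. I will run three rounds of Pilon, remapping the Illumina reads to the latest sequence each time, to correct remaining small errors.
3. I will plot read coverage and purge any haplotigs using cutoffs taken from that histogram.
4. I will repeat BUSCO and compare Illumina k-mers with the purged contigs. Newly missing single-copy content would suggest excessive purging, while surplus copies would suggest too little.
5. I will scaffold with Hi-C, inspect the contact map and break any joins that it contradicts.
6. I will report total length, contig N50, completeness, duplication and the fraction placed in chromosomes.

The handover note can simply say that I chose the better-polished version of a single assembly. I can start the Illumina mapping today.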